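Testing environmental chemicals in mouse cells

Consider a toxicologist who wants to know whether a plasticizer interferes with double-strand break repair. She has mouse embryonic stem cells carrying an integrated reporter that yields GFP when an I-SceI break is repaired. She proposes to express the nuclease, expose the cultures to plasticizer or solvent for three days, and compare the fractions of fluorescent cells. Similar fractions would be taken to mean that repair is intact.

This inference requires that the chemical contribute no fluorescence of its own making. Some treatments do: birabresib makes human U251 EJ2-GFP cells fluoresce robustly in the absence of nuclease. Although the effect is not established outside that system, any such gain could conceal a loss of repair.

Each chemical should therefore be tested in each reporter line without I-SceI. The toxicologist exposes these cultures to plasticizer or solvent in parallel, at the experimental dose for three days, and compares their GFP-positive percentages.

Why should a drug light up the cells at all? One possibility is that it provokes collisions between transcription and replication that break the reporter. It might equally increase autofluorescence or leaky expression with no break. She need not choose among these explanations, because the same control detects the background in every case.

An unchanged background allows her original comparison to stand. An increase that is considerable next to the normal nuclease-induced signal confounds it, and she should then assay repair using pre-cut, non-replicating reporter plasmids.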